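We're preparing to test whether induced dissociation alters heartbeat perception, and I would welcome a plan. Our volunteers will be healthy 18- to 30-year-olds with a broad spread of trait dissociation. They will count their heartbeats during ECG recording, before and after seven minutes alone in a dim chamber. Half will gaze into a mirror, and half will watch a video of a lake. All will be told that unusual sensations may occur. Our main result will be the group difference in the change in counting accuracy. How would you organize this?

Watching a neutral nature video alone in dim light raises depersonalization/derealization (DPDR) in people with average or high trait dissociation, and raises absorption across all trait levels. Your lake group would therefore be partly induced too. If dissociation does alter heartbeat perception, accuracy could shift in both arms and leave little difference between them.

Start by giving the control group a factual article, for example on the history of printmaking. Keep the chamber, light level and seven minutes the same. Reading brings no detectable rise in DPDR, whatever the person's trait score.

Have volunteers complete the trait questionnaire on a separate day ahead of testing, so that their answers are untouched by the session. Recruit enough to examine low, average and high scorers separately.

On the day, take baseline heartbeat counts and separate DPDR and absorption ratings. Run the assigned task, then promptly repeat the ratings and counts. Do this in both arms. Average and high dissociators still grow more absorbed when they read, so the article is not inert for absorption.

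In the analysis, look first at the readers' own change at each trait level. Next, confirm that DPDR increases more with the mirror, including in high scorers. Only then interpret the difference in counting accuracy.

Will switching to an article guarantee a clean contrast? It will not. Reading leaves DPDR without a detectable rise in conditions like yours, but your chamber and instructions have yet to be checked, and the mirror does not reliably raise DPDR in low scorers.

So pilot all three tasks, with enough average and high scorers to see a rise. Should both controls increase DPDR, rework the chamber and warning. Should both stay near baseline while the mirror clearly increases it, the lake may be acceptable for DPDR. If the lake increases it more than reading, or the answer is murky, commit to the article.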